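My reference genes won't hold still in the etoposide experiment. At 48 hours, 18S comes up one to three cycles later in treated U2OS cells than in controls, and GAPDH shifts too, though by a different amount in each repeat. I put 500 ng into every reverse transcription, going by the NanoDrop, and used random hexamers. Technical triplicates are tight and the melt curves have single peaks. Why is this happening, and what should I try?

My best bet is that 500 ng from your treated cells contains less usable RNA than 500 ng from controls. By 48 hours, etoposide can kill enough cells to degrade both rRNA and mRNA, and the NanoDrop counts the fragments, along with any DNA, as RNA. Variable killing would explain the differences between repeats. Tight triplicates and clean melts only vouch for the PCR.

Run your existing samples on a Bioanalyzer, TapeStation or denaturing gel, and remeasure them with an RNA-specific dye such as Qubit. A weakened 28S with smearing or extra bands means degradation. In that case, try 16 to 24 hours or a lower dose, rinse off floating cells if survivors are your interest, and lyse directly in the dish. Keep the hexamers and use amplicons of 70 to 120 bases, which tolerate damage better.

If the RNA is intact but Qubit reads much lower than the NanoDrop in treated samples, DNA or residual phenol is probably inflating your input. Treat with DNase, clean up on a column, load by Qubit and include a no-RT control.

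If both checks pass, consider inhibition, since low-yield samples bring more volume and contaminants into the reaction. Reverse transcribe 500 and 125 ng of one treated sample. They should be two cycles apart, and a clearly smaller gap calls for cleanup or less input. Dilute the cDNA about 1:1,000 for 18S, because very early amplification upsets baseline correction.

GAPDH may also be responding to etoposide, so screen a few alternatives, such as TBP, PPIA, RPLP0 and YWHAZ, and use the geometric mean of the steadiest two or three. Check their raw Cq values too, because stability rankings can favour genes that fall together.

If you need 48 hours and nothing holds still, add an external RNA spike at lysis in proportion to cell count and report expression per cell. Hold off on your current fold changes, since normalising to that 18S could inflate them two- to eightfold.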